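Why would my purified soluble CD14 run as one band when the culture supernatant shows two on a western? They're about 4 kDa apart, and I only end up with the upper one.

Most likely your cells make two forms of CD14 and your purification selects the upper one. Soluble CD14 commonly varies in both glycosylation and C-terminal length.

1. If you purify through a terminal tag, the lower form has probably lost it through clipping. It would still react with anti-CD14 but miss the column. Harvest earlier and add protease inhibitors, or move the tag to the other end.

2. If you use lectin or ion exchange chromatography, or pool a narrow peak, you may be selecting the more glycosylated form. A capture antibody that depends on folding or a glycan might do the same, even if the missing glycan is far from its epitope. To recover both, pool more widely, or capture through a tag or an antibody that leaves neither band in the flow-through.

3. The lower band may be unrelated to your product, such as a cross-reacting serum protein. Check unused medium and supernatant from untransfected cells.

The quickest test is to blot the input, flow-through, wash and eluate with anti-CD14 and, if applicable, anti-tag. Load similar amounts of CD14 where possible, since overloading can merge a doublet. A lower band in the flow-through that lacks the tag points to clipping. Also treat the input with PNGase F: collapse to one band indicates N-glycan differences, while a persistent doublet suggests clipping or O-glycans, which MS can distinguish.

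If you simply need active CD14 and the yield is adequate, the upper form is probably fine once it passes your activity assay.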